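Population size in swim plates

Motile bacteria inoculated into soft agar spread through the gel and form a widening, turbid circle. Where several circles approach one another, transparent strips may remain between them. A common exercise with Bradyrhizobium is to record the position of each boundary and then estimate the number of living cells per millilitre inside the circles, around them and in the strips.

Count the transparent regions directly by dispersing measured volumes of agar and plating dilutions from 10⁻² to 10⁻⁶. Calculate CFU/ml as colonies/(millilitres plated × total dilution). For B. diazoefficiens after ten days in 0.35% agar, anticipate roughly 10⁷ at 4 mm outside a boundary and 10⁸ in the strips. Projecting an exponential decline from broth's visibility threshold can undershoot the outer value a hundredfold, because the gel can mask cells and some apparently swim ahead. These magnitudes derive from one strain, so other conditions require their own counts.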